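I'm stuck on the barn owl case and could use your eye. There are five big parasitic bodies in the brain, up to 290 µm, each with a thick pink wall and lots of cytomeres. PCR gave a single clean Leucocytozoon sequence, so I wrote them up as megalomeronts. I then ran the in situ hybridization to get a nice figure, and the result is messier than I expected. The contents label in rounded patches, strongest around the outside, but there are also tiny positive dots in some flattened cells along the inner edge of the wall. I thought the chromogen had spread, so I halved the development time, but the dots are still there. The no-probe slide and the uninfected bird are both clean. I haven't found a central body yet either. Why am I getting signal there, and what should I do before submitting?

The dots are probably real parasite signal, since diffused chromogen usually forms a haze that fades with shorter development. My best guess is that they are in infected endothelium, and your bodies are clusters of ordinary meronts packed inside vessels. These can mimic megalomeronts in size, wall and cytomeres, but lack a central body. The rounded patches would be individual meronts, with younger ones tending to lie peripherally. How often this happens is unknown, so it needs confirming.

Alternatively, small cytomeres or merozoites may be overlying a compressed rim of host tissue. Nonspecific probe binding is less likely, but neither control tests probe against that wall. Haemoproteus megalomeronts also lack a central body, and a clean Leucocytozoon sequence could come from circulating gametocytes while a second parasite goes undetected.

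Photograph your existing slides first, as five bodies won't last many recuts. Then I would do the following.

1. Cut serial sections at 2 µm in one sitting, keeping unstained spares. Follow the bodies on H&E, since a central body is easily missed in something 290 µm across.
2. Stain for alpha-smooth muscle actin, using normal vessels as controls, and look for labelled muscle or pericytes in or around the wall. Capsules can label too, so also look for branches, continuity with a vessel or red cells inside an intact wall. An elastic stain may help, as may an endothelial marker if it labels normal vessels in this owl.
3. Examine the dots under oil. Parasite nuclei in the same focal plane as the cell's cytoplasm, beside a separate host nucleus, support infected cells.
4. Run Leucocytozoon-specific and Haemoproteus-specific probes on adjacent sections, with a sense or irrelevant probe. If that control labels the dots, increase wash stringency and repeat.
5. Microdissect or scrape one body for PCR with primers for each genus, aiming for short amplicons from fixed tissue.

If actin and vascular anatomy agree, report intravascular meront clusters, giving 290 µm as a cluster diameter and noting any occlusion, gliosis or inflammation. Keep Leucocytozoon megalomeront for a parasite in one enlarged cell with a central body. If unresolved, write "large exo-erythrocytic structures, stage undetermined", and describe the labelled lining cells without assigning a cell type.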